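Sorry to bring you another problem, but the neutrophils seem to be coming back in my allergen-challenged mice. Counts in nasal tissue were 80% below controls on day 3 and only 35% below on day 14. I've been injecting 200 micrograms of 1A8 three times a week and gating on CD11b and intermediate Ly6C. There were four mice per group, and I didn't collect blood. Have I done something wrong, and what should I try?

You probably haven't done anything wrong. Your dose is standard, and 1A8 often loses its effect within one to two weeks. I'd consider three causes:

- The likeliest is that marrow output is outpacing depletion. Inflammation releases young neutrophils with less Ly6G, and 1A8 clears cells slowly. Try 25 to 50 micrograms daily, plus 50 micrograms of anti-rat kappa antibody (MAR 18.5) every other day to improve clearance.
- The mice may be making antibodies against rat IgG, which fits the timing. A murinised IgG2a version of 1A8 largely avoids this, whereas a higher dose rarely helps for long.
- Your gate may include eosinophils, which are also CD11b positive and Ly6C intermediate, and accumulate with allergen challenge. Separate them using side scatter, Siglec-F and CCR3, since some nasal neutrophils also express Siglec-F.

Check your existing files first. If the day 14 cells have distinctly higher side scatter than day 3 control neutrophils, suspect eosinophils. Plot absolute counts for each mouse too, because one animal can swing a group of four.

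Next, run a pilot with five or six mice per group, comparing isotype, your current regimen and either the combination or murinised antibody. Take small bleeds on days 3, 7, 10 and 14, just before dosing. You were right to avoid surface Ly6G, which injected 1A8 masks, but add intracellular Ly6G or S100A9 and exclude monocytes with CD115 in blood.

At each nasal harvest, count Siglec-F positive and negative neutrophils separately. Over weeks, the combination may deplete the positive cells more consistently, so a disappointing total can hide the loss of one subset. This may not hold in every model, so check each subset against time-matched isotype controls.

If blood neutrophils rebound, depletion is failing there, and a plasma ELISA for anti-rat IgG will show whether an antibody response is likely to be contributing. If blood stays depleted, suspect the nasal gate or neutrophils persisting in tissue. A cytospin of sorted cells will settle their identity.

If depletion still won't hold, restrict it to the three to five days that matter most, starting a day before challenge. For longer studies, a CXCR2 antagonist can reduce recruitment instead.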